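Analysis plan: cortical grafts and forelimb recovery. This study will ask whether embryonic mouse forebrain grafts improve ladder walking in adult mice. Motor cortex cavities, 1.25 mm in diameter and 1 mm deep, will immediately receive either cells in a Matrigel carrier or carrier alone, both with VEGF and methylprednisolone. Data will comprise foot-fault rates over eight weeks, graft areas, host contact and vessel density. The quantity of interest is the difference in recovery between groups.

**Carrier.** The default will be 1:4 Matrigel to medium. Firmer 1:2 and 1:3 mixtures often leave gaps and vary more in graft size, so a weak behavioral effect could be hard to distinguish from poor filling. The 1:4 mixture also produces larger grafts than 1:3 or 1:5.

**Delivery.** E12.5 cells will be suspended cold at about 500,000 per µL. After hemostasis, we will deliver 1.23 µL, top off with about 0.5 µL, and seal after 10–30 minutes. These are working values and are not known to be optimal. Setting will be judged in cell-filled cavities. Matrigel will be increased if a low-protein lot stays liquid despite sufficient time, warmth and hemostasis.

**Preliminary check.** Because results are mixed across laboratories, several mice will receive 1:4 and several our existing formulation, matched for lot, density, volume and handling. A blinded observer will score area, gaps and variability at two weeks. Gaps in both arms will prompt a review of bleeding, top-off and delivery temperature.

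**Interpretation.** The cause of the ratio effect is unresolved. A softer matrix, supported by cavity walls and crowded cells, might permit spreading. Richer mixtures might instead be delivered unevenly through viscosity and early setting, which colder tools and faster work could ease. Our check compares fill only, and neither explanation alters the default.

**Vessels.** Density will be expressed relative to the opposite hemisphere. We expect about half of normal at four weeks and will not treat good fill as evidence of normal vascularization.

**Main comparison.** Mice will be randomized, and eight-week foot-fault rates will be compared with adjustment for preoperative performance. Graft area and gaps will be reported alongside, without excluding poorly filled animals. Both groups will receive the 1:4 carrier unless the existing formulation equals or exceeds it in the preliminary check.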